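An Arabidopsis anther can stay almost colourless in phloroglucinol, a lignin stain, yet still glow with lignin's own fluorescence. The stain mainly detects one building block, so the pale anther probably has lignin of altered composition.

In mouse brain, staining for S100B finds astrocytes well at the middle of the corpus callosum. Towards the sides, many lack this protein and go uncounted. In each case, one feature stands in for a varied population.

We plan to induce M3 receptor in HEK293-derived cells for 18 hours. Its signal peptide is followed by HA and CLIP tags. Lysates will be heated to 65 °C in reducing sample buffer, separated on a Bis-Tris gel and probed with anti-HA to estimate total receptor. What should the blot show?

Again, a mixture is being measured through a single feature, so members that fail to present it will drop out of the total.

| Target | Detector | What can be missed |
|---|---|---|
| Lignin | Phloroglucinol | Probably altered lignin |
| Astrocytes | Anti-S100B | Many lateral cells |
| Receptor | Anti-HA | Mature, N-glycosylated form |

The last entry cannot be deduced from the others. It is an unexplained property of this construct, which denaturation does not cure. Expect a convincing inducible band that may omit most of the receptor.

To obtain the total:

- Probe with anti-SNAP/CLIP, expecting a strong band near 110 kDa and a weaker, faster one.
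- Confirm that parental cells lack both.
- Include about 6 µM tunicamycin throughout one induction, which should leave only the faster band.
- Sum both background-subtracted bands and divide by the loading signal.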